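A recycling nerve vesicle swallows a little of the bath, including its HEPES buffer. When gluconate replaces bath chloride, glutamate vesicles in 25 mM HEPES stop acidifying early, as though they needed chloride to finish. In 5 mM they finish slowly. Probably the trapped buffer soaks up a restricted delivery of protons.

In broth near pH 6, a gut bacterium can tolerate either succinate or 100 mM phosphate buffer, yet grow poorly with both, possibly because of the combined ionic strength. In each case, a generously supplied support alters the process under study, and something else takes the blame.

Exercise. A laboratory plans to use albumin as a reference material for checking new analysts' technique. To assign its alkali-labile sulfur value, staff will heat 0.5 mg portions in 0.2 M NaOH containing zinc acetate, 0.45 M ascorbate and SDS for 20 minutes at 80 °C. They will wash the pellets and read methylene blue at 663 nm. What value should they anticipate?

Solution. Look for a component that is both abundant and taken for granted, because small effects per molecule add up at high concentration. Ascorbate matches the two buffers, and sulfide yield matches acidification or growth. That match raises only a suspicion, but for albumin in these conditions the suppression is real and severe, although unexplained. The assigned value will be too low, and an analyst who later achieved full recovery would appear to be wrong.

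Buffers have a job to do and are therefore merely weakened. Ascorbate should be removed, since no reductant is required to liberate the sulfide. Combine 50 µL of albumin with 100 µL of 0.4 M trisodium phosphate, whose yields vary less than those with NaOH. Add 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, giving about 40 mM zinc. Only then heat, allowing a full 45 minutes at 95 °C. The value should be near 270 µmol/g.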